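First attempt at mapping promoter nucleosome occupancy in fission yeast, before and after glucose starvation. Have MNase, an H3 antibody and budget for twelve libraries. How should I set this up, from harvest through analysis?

I'd run crosslinked MNase H3 ChIP on two conditions, with three biological replicates and two digestion levels. Promoter nucleosomes are very sensitive to digestion, so a single dose can mistake fragility for loss.

- Grow cells in YES with 3% glucose at 30°C to an OD600 of about 0.5, allowing 100 mL per condition. Split each culture, filter, wash and transfer to warm control medium or 0.1% glucose plus 3% glycerol. Harvest at 30 to 60 minutes.
- Fix in the flask with 1% formaldehyde for 15 minutes, then quench with 125 mM glycine. Confirm fbp1 induction by RT-qPCR on an unfixed aliquot.
- Spheroplast with Zymolyase 100T, starting around 1 mg/mL in 1 M sorbitol. Check microscopically, because starved cells can resist digestion, and use bead beating if they do.
- On practice samples from each condition, titrate MNase in twofold steps for 20 minutes at 37°C with calcium, stopping with EGTA. Choose one dose giving roughly 80% mononucleosomes and a very light one at least tenfold lower, and match real samples by their ladders rather than enzyme units.
- Use about 3 to 5 µg of antibody per 10 µg of chromatin overnight, saving 5% as input. Wash, reverse crosslinks at 65°C, treat with RNase and proteinase K, and purify.
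- Make all libraries together with about 8 to 10 PCR cycles, no gel cut and cleanups that retain short inserts. Aim for 10 to 15 million pairs each at 2 x 50.

Align with Bowtie2 using -X 1000, mask rDNA, and plot midpoints of 140 to 200 bp fragments around start sites, checking that 140 falls just below your mononucleosome peak. Expect tight spacing, around 155 bp. Use DANPOS for shifts and DESeq2 on promoter counts, with replicate and dose in the model. Trust occupancy changes seen at both doses, with fbp1 as your positive control.

Before calling a promoter empty, though, plot the light digest's fragments under 140 bp, normalized to their own total, since even light digestion can cut fragile nucleosomes that short. How common these are in fission yeast is uncertain, so look for a peak in the gap that fades at the heavy dose.

If kinetics matter more, use one matched dose at four time points. To detect global histone loss, add a constant proportion of fixed budding yeast before lysis.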